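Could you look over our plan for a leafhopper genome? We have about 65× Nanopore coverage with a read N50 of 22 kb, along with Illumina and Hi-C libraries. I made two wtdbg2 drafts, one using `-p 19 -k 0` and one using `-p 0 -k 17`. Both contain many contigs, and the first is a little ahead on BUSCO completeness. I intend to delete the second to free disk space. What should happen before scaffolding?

Keep both for now. Homopolymer-compressed and ordinary k-mers can recover different genes and break at different places, which totals conceal. From identically run BUSCO analyses, list the identifiers complete only in your second draft, and align the drafts to find contigs that bridge breaks. If it adds genes or joins, run quickmerge with the more complete draft as query, `-ml 10000`, and `-l` near the other's N50. Accept the merge if, at equal polishing, it beats both inputs in completeness and contiguity without inflating duplication or size. Then polish, purge haplotigs and scaffold.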